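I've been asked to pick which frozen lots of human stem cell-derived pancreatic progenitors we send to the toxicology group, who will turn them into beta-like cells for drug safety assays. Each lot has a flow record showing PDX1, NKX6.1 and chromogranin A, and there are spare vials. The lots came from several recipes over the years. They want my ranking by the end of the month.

I'm tempted to rank by high double-positivity and low chromogranin, but neither excludes a dud. In lots made without BMP inhibition, the progenitors themselves may express intestinal genes and give hardly any beta-like cells. So I'll thaw spares, stain CDX2 with PDX1 and NKX6.1, and ask what proportion of the double-positive gate carries CDX2. A small proportion only earns a place on my shortlist. Sustained Noggin and a short early LDN193189 pulse can both suppress CDX2, yet only Noggin seems to help yield. I'll differentiate the finalists and rank them on C-peptide+/NKX6.1+ output.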